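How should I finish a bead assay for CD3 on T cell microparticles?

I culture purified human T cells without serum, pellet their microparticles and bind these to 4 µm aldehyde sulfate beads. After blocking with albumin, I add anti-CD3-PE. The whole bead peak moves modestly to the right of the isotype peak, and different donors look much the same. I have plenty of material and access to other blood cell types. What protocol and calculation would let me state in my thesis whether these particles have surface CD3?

The essential addition is anti-CD3 staining of microparticles that have no CD3. An antibody can adhere to such particles more than its isotype does, and it can do so with every donor, so your present shift cannot answer the question.

1. Confirm that purified B cells and monocytes lack CD3. Make several independent particle preparations from them, following your serum-free T cell procedure exactly. Add platelet microparticles stained for CD41 as a positive control.

2. Use equal particle amounts throughout. Filter and titrate the anti-CD3, and hold its clone, fluorochrome and concentration constant.

3. Stain blocked beads carrying no particles. Labs disagree on whether blocking keeps antibodies off latex, so check each antibody. Glycine plus 5% bovine serum albumin can give clean beads, in which case you can keep your current order.

4. If background remains, try staining first. Incubate about 15 µg of particle protein in 100 µl with antibody for 15 minutes, then wash at 20,000 × g for one hour. Resuspend in 1 ml, add 1 µl of beads, leave overnight at 4°C and wash at 300 × g.

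5. Carry antibody alone through those same steps. Pelleting at 100,000 × g can retain antibody aggregates, and whether this happens at 20,000 × g is unsettled. Neither staining order is proven better, and both need identically handled B cell and monocyte particles.

6. Subtract the fluorescence of beads bearing negative particles from that of beads bearing T cell particles. Report CD3 only when the difference is consistently larger than the variation among negative preparations. Similar shifts mean that no specific staining was detected, although a little CD3 could still be present.

7. Verify a weak or central finding by immunogold electron microscopy.

The microparticle evidence behind this advice comes from one laboratory and few markers, so measure the background afresh for any other antibody.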